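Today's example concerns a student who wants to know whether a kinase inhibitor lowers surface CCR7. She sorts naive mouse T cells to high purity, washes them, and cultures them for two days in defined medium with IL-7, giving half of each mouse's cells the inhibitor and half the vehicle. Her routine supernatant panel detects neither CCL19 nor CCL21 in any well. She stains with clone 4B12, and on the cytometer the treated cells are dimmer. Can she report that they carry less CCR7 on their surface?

Yes, she can, provided the ordinary controls hold up. Let's see why.

Whenever you meet dim CCR7 staining, ask what the cells were bathed in. Bound chemokine, particularly CCL19, can hinder 4B12 binding. Had she compared an inflamed node with a resting one, the cells exposed to more ligand might have looked dim with all their receptors still in place. She would then have needed paired aliquots, one briefly washed in cold acid to remove ligand and one mock-washed, before staining. Laboratories differ on this effect, so when it matters, check it yourselves by loading control cells with CCL19 on ice.

Now look at her cultures. Both arms came from the same cells and spent two days in medium with no detectable CCR7 ligand. Nothing is there to cover the receptor in one arm more than the other. Acid would only add a risk of damage, so she should stain directly.

First, she harvests both arms together and keeps them cold. Second, she stains equal numbers of cells with the same titrated antibody mix, for the same time and at the same temperature. She includes a viability dye and, for each condition, a fluorescence-minus-one tube lacking the CCR7 antibody. Third, she acquires everything with the same instrument settings. Fourth, she gates live single cells and compares like subsets, because a drug that kills one subset can shift the overall median. Fifth, she subtracts the median of the fluorescence-minus-one tube from that of the stained tube. Finally, she compares inhibitor with vehicle in a paired analysis, with the mouse as the unit.

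If the difference holds, she reports lower surface CCR7 after treatment. Whether the cells make less receptor or take more of it inside is a question for her next experiment.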